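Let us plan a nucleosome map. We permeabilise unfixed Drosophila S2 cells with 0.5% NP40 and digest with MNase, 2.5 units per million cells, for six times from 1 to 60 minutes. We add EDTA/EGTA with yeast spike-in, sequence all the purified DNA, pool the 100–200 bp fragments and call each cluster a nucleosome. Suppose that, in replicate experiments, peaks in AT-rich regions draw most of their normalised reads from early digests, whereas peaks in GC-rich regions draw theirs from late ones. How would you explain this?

Your read count at each time reflects two processes: release of a nucleosome by cuts in its linkers, and destruction of that particle by cuts within it. MNase strongly prefers A/T sites, so it speeds up both in AT-rich DNA. Those nucleosomes enter the 100–200 bp pool early and are then degraded out of it, while GC-rich ones emerge slowly and survive longer. Spike-in normalisation lets you see that rise and fall.

It is tempting to read early release as open chromatin or weak histone binding. Either could contribute, but the enzyme's sequence preference is large enough to produce this pattern by itself, so timing alone cannot establish them.

You might also wonder whether some peaks come from non-histone proteins. To explain a broad trend, these would have to supply much of the AT-rich signal. Most transcription factors protect well under 100 bp, and nucleosomes vastly outnumber larger complexes, especially those that persist without fixation. Such complexes could account for individual promoter peaks, which histone ChIP could check, but hardly the overall pattern.

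The likeliest explanation is therefore that MNase both releases and destroys AT-rich nucleosomes faster. You should see their fragments shorten below about 147 bp and disappear earlier, while GC-rich cores accumulate. Pooling the times is reasonable for mapping positions, but pooled peak height is not occupancy. For that, fit release and decay for each peak, and compare regions of similar GC content before inferring differences in accessibility.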